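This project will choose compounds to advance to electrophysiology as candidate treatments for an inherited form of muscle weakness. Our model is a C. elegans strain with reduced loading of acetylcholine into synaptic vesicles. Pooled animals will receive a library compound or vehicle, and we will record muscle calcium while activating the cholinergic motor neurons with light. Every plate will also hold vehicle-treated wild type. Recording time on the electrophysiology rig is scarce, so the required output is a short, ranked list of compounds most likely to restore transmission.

Endpoint. Compounds will be ranked by how far they correct the decline of the peak-normalised signal. Loading mutants can have wild-type peaks, probably because their muscle is hyperexcitable, so ranking on amplitude could leave no deficit to rescue and send the wrong compounds forward. Their weakness emerges as earlier fatigue under prolonged stimulation.

Acquisition. Each well will contain about 1,000 animals, with at least three independent replicates. A baseline will be followed by 120 seconds of uninterrupted blue light. Animals raised without retinal must give flat corrected traces.

Processing. After removing the baseline and blue-light offset, we will calculate N(t) = ΔF(t)/ΔF(peak) for each well. We will plot vehicle mutant minus vehicle wild type, expecting negative values after roughly 20–25 seconds.

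Pilot. The fatigue index will be mean N(t) over a late window. Starting from 90–120 seconds, we will select the window that best separates the controls relative to their scatter, then lock it. We will measure the gap for this strain rather than assume its size. The index and hit rule are untested, so screening will begin only after fresh controls confirm the separation and show that vehicle wells rarely qualify as hits.

Ranking. Using the index, we will calculate rescue = (treated mutant − vehicle mutant)/(vehicle wild type − vehicle mutant). Zero means no benefit, and one means a wild-type decline. A hit must reproducibly move toward wild type by more than three standard deviations of the vehicle mutant wells. Hits will be ordered by mean rescue.

Quality checks. We will inspect peak amplitude and time to peak for every hit. A compound that weakens or delays the response can make it look sustained after normalisation, and such compounds will be held for review.

Interpretation. The index will miss effects on amplitude alone, and an improved trace does not show that loading was repaired. Electrophysiology will determine whether the shortlisted compounds improve transmission.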